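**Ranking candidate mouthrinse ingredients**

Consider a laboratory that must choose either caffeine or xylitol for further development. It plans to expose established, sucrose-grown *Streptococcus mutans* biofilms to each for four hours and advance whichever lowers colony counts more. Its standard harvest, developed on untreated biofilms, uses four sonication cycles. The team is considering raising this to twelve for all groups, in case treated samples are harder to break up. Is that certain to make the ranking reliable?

Both candidates can make biofilms resist sonication within the planned exposure time. The effect is known in an *irvR*-overexpressing UA159 derivative and is a possibility to test in other strains. Because an aggregate forms just one colony, a harvest suited to controls could favor the ingredient that most increases cohesion.

Nevertheless, the answer is no. Twelve cycles of 10 seconds on and 10 seconds off, at full amplitude in an ice-cold cup horn, are workable for imaging cells from a 5 mm hydroxyapatite disk in 750 µl of phosphate-buffered saline. Their effects on recovery and viability are not established, and the ranking depends on both.

Begin with about three biofilms per group at four cycles, examining suspensions and surfaces microscopically. Retain that harvest if clumps and residue are uniformly scarce. If not, try six cycles, then eight, and onward, imaging and plating all three groups at each stage.

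Rank the ingredients using the shortest common routine that disperses the most resistant group while preserving viability. Where none exists, base the choice on an assay that needs no dispersal.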